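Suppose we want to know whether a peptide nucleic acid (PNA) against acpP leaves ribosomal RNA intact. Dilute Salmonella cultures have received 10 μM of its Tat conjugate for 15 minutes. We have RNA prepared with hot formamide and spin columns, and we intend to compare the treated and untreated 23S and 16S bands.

A band's position reflects both what happened in the cell and what happened during preparation:

Observed shift = biological change + difference in preparation effects.

Identical handling seems to cancel the last term, but only treated cells bring conjugate into the extraction. With Tat-PNA, hot formamide markedly shifts both bands, even after column cleanup.

Free Tat cannot reveal that term, nor can 5 μM KFF or RXR conjugates, since they lack the effect. Each intact conjugate therefore needs its own validation, with a scrambled version to test sequence dependence.

To isolate the term, hold the biology fixed by splitting each culture and varying the lysis. Give one half hot formamide. Stabilize the other in RNAprotect Bacteria for 10 minutes, pellet it, and incubate with 0.5 mg/mL lysozyme in TE (pH 8.0) for 5 minutes at room temperature. Add 3.5 volumes of RLT, then ethanol to 60%. Purify both halves on miRNeasy columns and compare equal masses on a denaturing gel.

Both halves share one biological history, so a shift that vanishes with lysozyme arose during preparation. Its mechanism remains untested.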